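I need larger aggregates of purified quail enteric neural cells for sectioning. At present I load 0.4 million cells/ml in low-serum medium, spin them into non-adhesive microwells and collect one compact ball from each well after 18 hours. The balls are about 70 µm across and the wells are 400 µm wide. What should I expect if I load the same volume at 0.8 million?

The usual approach scales diameter with the cube root of cell input, which fails if aggregate number also changes. That happens when these cells rotate freely in suspension, where high density tends to give smaller, much more numerous aggregates.

Your cells, however, are spun into wells that each yield one ball. The plate fixes the number, so use the ordinary calculation. With equal incorporation and packing, doubling input gives 70 × 2^(1/3), or about 88 µm, which fits your wells comfortably. Load the plate as planned and measure a few before embedding.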